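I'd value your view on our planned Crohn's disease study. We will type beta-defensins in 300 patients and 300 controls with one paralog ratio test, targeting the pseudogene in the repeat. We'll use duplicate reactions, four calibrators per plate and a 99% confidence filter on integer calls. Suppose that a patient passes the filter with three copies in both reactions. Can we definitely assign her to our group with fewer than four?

All your safeguards examine the output of the same amplification. If a copying step consistently neglects certain templates, the replicates will agree about an incomplete sample. People mapping plant transposons meet this when one end of a real insertion yields no reads while the other yields plenty, probably because neighbouring sequence affects amplification and alignment.

For you, the neglected template would be a repeat copy with a variant under either primer. Pseudogenes accumulate poorly catalogued variants, and stringent annealing can make one mismatch decisive. A patient with four copies then falls squarely among the threes, passes your filter and lands in the wrong group. With some primers and populations, roughly one person in ten reads low, though you would need to measure your own rate.

So her result is "3 detected, 4 not excluded". Head the column "Copies detected by single-locus PRT", enter three, and note that primer-site variants can cause undercounting, usually by one copy. Don't adjust it upward on suspicion. Before fixing the groups, type patients and controls by multiplex ligation-dependent probe amplification, or add two ratio tests in functional genes with distinct primer sites and reference loci. Assign her firmly once those independent markers agree.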